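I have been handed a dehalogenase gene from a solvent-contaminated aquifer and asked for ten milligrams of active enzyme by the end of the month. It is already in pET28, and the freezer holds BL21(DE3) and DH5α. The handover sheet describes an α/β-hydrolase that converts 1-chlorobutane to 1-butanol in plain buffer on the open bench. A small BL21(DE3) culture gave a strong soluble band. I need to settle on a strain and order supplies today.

Lysate activity counts only the molecules that have folded and acquired whatever cofactors they need. So what does this one need?

If it were a reductive dehalogenase carrying cobalamin and two [4Fe-4S] clusters, that strong band would tell me little, because T7 expression in BL21(DE3) can leave such enzymes barely active. With these strains, I would then start with a trc promoter in DH5α. I would also add btuCEDFB on high-copy pRSFDuet, which can roughly double cobalt loading even without T7 polymerase.

But mine is an α/β-hydrolase that makes an alcohol in air, with no reductant. It is a hydrolytic haloalkane dehalogenase, which works with its own side chains and water. There is no cofactor insertion to fall behind synthesis, and importing more B12 would achieve nothing.

I will keep pET28 in BL21(DE3), scale up the conditions that gave soluble protein, and purify in air. I will measure chloride release against a no-enzyme blank and divide the rate by protein mass. Today's order is just medium, kanamycin, IPTG, resin and assay reagents.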